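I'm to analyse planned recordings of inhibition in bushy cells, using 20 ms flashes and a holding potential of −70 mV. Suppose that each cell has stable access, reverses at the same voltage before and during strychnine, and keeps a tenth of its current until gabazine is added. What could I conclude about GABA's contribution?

I'd be ranking two things at one operating point, which misleads when it favours one of them. Adult pituitary medium does this by suppressing newborn cells' organoid growth.

For voltage to do so, the driving forces must differ. GABA-A and glycine currents can reverse 10–15 mV apart, shrinking one disproportionately, although labs' experiences vary and each cell needs checking.

Here I'd already have that check. The GABA current alone reverses where the mixture does, so the glycine current must be zero there too. The driving forces cancel.

I'll use the ordinary current ratio. That outcome would mean GABA supplies about 10% of the inhibitory conductance measured at −70 mV with this stimulus.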